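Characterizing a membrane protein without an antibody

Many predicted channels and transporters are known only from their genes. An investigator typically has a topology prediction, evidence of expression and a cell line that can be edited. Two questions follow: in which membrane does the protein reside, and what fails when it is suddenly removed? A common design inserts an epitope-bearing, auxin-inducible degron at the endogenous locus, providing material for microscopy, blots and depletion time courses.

These questions call for two knock-ins. A degron can leave most of a multipass protein short of its destination, so imaging the fusion may identify the wrong organelle. Normal growth offers little assurance, because a minor, correctly placed fraction may meet the cell's needs.

Construct one line with a 1–4 kDa epitope and another with that epitope plus the degron, keeping everything else identical. Determine location in the first by marker co-staining throughout the cell cycle. Examine the second alongside it without auxin, including endoplasmic reticulum and Golgi markers, and compare processing on a shared blot.

Where the patterns conflict, the small tag takes provisional precedence, subject to confirmation by another tag position or mass spectrometry of fractionated untagged cells. The degron line remains useful if it behaves normally before treatment, depletes efficiently and is rescued by a degron-free copy. An independent knockdown should reproduce its phenotype.

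This precaution rests on sparse evidence. The second line can be omitted when the fusion matches a location already established by independent means.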